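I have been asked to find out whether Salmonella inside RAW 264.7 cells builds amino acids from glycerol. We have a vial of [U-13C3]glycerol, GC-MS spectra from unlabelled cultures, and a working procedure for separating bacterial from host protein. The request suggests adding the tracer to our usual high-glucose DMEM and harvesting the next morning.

That medium worries me. With Listeria in J774A.1 cells, even 2.5 mM glucose can leave both partners unlabelled by glycerol. I cannot assume this carries over, so I will pilot both conditions. I will grow the cells normally, wash at infection, and supply 20 mM tracer with or without glucose, keeping glutamine in both. I will stop at about six hours to limit starvation, checking viability and bacterial counts. If host and bacterial protein are both blank, I will suspect delivery and draw no conclusion about Salmonella.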